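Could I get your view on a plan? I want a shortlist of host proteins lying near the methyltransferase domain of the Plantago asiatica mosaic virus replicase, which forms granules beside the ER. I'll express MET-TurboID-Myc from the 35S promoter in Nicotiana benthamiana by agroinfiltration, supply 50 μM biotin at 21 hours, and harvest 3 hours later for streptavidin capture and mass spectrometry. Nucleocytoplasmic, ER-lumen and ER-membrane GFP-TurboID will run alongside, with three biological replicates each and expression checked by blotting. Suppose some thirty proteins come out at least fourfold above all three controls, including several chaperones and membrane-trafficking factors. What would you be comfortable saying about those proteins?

TurboID labels lysines within roughly ten nanometres, so three hours of biotin will record both steady neighbours and passing visitors. Your controls cover the main background, including endogenous biotinylated proteins, abundant soluble proteins and whatever any ligase at the ER would encounter. Fourfold above all three is a demanding filter, provided expression is comparable and the replicates agree.

The chaperones make me wonder whether 35S expression is simply producing misfolded bait. But 24 hours is early in agroinfiltration, well before peak accumulation, and forming granules is this domain's own behaviour. Chaperones and trafficking factors are reasonable company for a viral protein assembling beside a membrane. Even a chaperone that is only helping MET fold is near it, which is all your shortlist claims.

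I'd be comfortable calling those thirty candidate proximal proteins of the MET domain expressed in N. benthamiana, without implying direct binding or a role in replication. That is the shortlist you wanted, and I'd rank it by enrichment and consistency, keeping the chaperones in.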